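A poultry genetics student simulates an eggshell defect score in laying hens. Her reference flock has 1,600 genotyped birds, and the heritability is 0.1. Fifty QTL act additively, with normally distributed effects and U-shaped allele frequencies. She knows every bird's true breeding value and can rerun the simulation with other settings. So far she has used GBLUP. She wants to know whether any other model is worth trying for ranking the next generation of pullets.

Genetic variance in such data is very unevenly divided. A locus with allele frequency p and effect a contributes 2p(1−p)a², so a handful of these 50 loci will supply much of the total.

Question 1. Which alternative should she try, and why?

She should try a tuned random forest. GBLUP assumes one prior variance for all markers and gains almost nothing from sparsity. Trees can concentrate near the large QTL, which probably explains why forests can win on purely additive traits. Her small flock and low heritability favour this advantage, although they might seem reasons to stay with GBLUP.

Question 2. How should she make the comparison?

She should cross 50, 100 and 5,000 QTL with reference sizes such as 1,600 and 10,000 and heritabilities of 0.1 and 0.5, nesting smaller QTL and bird sets within larger ones. After tuning on a separate replicate, she fits each model to the same 20 replicates and predicts the pullets. Accuracy is the correlation with true breeding values. For each scenario, she averages the forest-minus-GBLUP differences and calculates the standard error as their standard deviation divided by √20. Finally, she regresses true on predicted values, expecting a slope near one for GBLUP and above one for the forest's compressed predictions.

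Question 3. What should she expect, and how far does it generalise?

QTL number should largely decide the ranking. The forest is likely to lead modestly at 50, lose its lead around 100, and trail at 5,000, because its accuracy drops while GBLUP's scarcely changes. These thresholds rest on one simulation design, so she should check them with her own linkage disequilibrium, marker panel and effect distribution. For real hens, the variance explained by the top regions indicates which scenario is plausible. Bayesian variable selection also benefits from sparsity and should be tried before she calls the forest best.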